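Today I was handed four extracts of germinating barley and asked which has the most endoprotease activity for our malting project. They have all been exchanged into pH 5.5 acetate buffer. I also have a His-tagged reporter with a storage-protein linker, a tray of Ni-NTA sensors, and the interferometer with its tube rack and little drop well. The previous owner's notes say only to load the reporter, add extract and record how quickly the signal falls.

My first instinct is to use roomy tubes, but I need to consider what else lowers the signal. At this pH the tag slips off nickel, and in 250 µL I would lose around two percent a minute. Even a dead extract would seem active.

In the 4 µL well I should see essentially no net leaching, probably because freed reporter rebinds. Tube drift therefore tells me nothing about what to subtract there.

I will take a baseline, saturate the sensor in a drop, and wash for a minute in a tube without waiting for a plateau. Next comes a fresh buffer drop for 30 seconds, where the transfer jump should settle to a level line. Then I will swap in 4 µL of extract and fit about seconds 2 to 10, subtracting any drop blank. I need equal loads and dilutions where rate tracks extract concentration.

This behavior has little testing behind it, and extracts may carry chelators. I will check buffer and inactivated extract first, and change capture chemistry if they keep falling.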